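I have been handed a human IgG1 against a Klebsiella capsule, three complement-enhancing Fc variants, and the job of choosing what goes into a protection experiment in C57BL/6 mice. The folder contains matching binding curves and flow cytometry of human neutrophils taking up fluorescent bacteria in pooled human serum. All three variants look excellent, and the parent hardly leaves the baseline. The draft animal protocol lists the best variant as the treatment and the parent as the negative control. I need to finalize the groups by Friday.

What will these antibodies meet in the animal? They will meet mouse complement, and nothing in the folder tests it. A parent that looks dead in human serum can work in mouse serum, so my negative control might protect.

I need to repeat the titration in 2.5% C57BL/6 serum, alongside 2.5% human serum depleted of IgG and IgM. I can keep the human neutrophils, and I will raise the mouse serum only if a positive control barely clears background. Each antibody goes down twofold from 8 µg/mL. Each serum gets no-antibody and irrelevant IgG1 wells, plus every candidate in serum heated at 56°C for 30 minutes to show whether uptake needs complement.

Within each serum, I will divide the parent concentration by the variant concentration giving equal uptake. If that ratio shrinks in mouse serum, I should plan for a smaller effect.

The evidence for this comes from one pneumococcal antibody family, so the animals must settle it for Klebsiella. I will include the parent at the variant's dose and at three times that dose, with irrelevant IgG1 as the negative control.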